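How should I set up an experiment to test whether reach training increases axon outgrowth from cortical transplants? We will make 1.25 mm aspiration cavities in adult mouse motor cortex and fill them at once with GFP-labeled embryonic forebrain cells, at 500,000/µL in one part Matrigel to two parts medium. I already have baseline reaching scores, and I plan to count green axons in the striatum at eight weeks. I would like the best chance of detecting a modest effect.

Change your carrier to one part Matrigel plus four parts medium before grafting the cohort. Axon counts depend on graft size and host contact, and both can be unreliable at 1:2 or 1:3, potentially burying a training effect. The leaner mix probably falls under the textbook protein minimum for firmness, yet sets well enough with packed cells in a cavity. Diluting to 1:5 sacrifices size for a possible vascular benefit. Findings are sparse and differ across labs, so verify fill and borders at two weeks using 1:3, 1:4 and 1:5.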